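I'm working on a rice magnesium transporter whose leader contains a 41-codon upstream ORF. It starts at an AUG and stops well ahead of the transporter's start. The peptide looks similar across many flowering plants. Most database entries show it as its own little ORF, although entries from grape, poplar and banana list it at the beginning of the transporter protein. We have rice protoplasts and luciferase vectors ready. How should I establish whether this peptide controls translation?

Start by finding out what share of homologues those three entries represent. They may suggest a misannotated N-terminus, but authentic regulatory uORFs can be joined to the main protein in roughly one transcript in four, across distant plants. Dropping yours now could discard a regulator.

Run tBLASTx with the uORF against RefSeq transcripts, relaxing the E-value as far as 2000 for this short query. Retain transcripts whose largest ORF also matches your transporter in frame at E below 0.1. Call each one fused if the uORF match sits within that ORF, whatever the frame, and separate if it does not. With ten or more transcripts, divide the fused count by the total.

Put known plant regulatory uORFs through the same search, and confirm that they fall below the working cutoff of 0.3 in your database version. Then set yours aside if it reaches that cutoff. A value just underneath leaves the question open and justifies an experiment, since regulators and apparent protein fragments both occur there. The boundary is empirical, with unknown error rates and only one regulatory family supporting its upper range.

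Next, confirm that the same stretch of peptide is conserved in at least three orders. Take one sequence from each and look for a median pairwise Ka/Ks under 0.5, remembering that either role could produce this constraint. Inspect protein databases and annotated isoforms too. Occasional fusions are acceptable, while widespread ones earn an ambiguous label without barring the assay.

Finally, build native and mutant leader reporters. In the mutant, frameshift the conserved stretch and return to the original frame before the stop, leaving the start intact. Normalize luciferase to a co-transfected control, then divide by normalized reporter mRNA. An increase in the mutant supports sequence-dependent repression. A flat result could mean that the right condition is absent, so consider varying magnesium. The sequence might also serve both roles in different isoforms.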